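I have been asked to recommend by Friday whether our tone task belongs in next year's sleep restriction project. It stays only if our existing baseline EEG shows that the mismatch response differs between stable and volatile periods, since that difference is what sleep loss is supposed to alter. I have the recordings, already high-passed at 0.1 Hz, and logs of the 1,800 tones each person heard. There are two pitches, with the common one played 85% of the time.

First I must set the labels so that two identical preceding tones are enough. Any pitch switch after two or more repeats of the same tone is a deviant, and the third tone in a run is my standard. That goes for both periods, and I will record it as primary before looking at results.

My reflex would be to insist on five, to be sure of a strong prediction. But that would leave perhaps 50–60 trials in each cell before I remove blinks. I would see a handsome mismatch wave, possibly find no period effect, and advise dropping a task that works. The period effect is smaller than the mismatch itself and about twice as noisy, so the handsome wave would be false reassurance.

How much do I gain? With N independent tones, probabilities p and q, and minimum run k, I expect N(pᵏq + qᵏp) deviants. That is roughly 230 across the session for two, against 120 for five. I need to count the real cells from the logs too. Each person's interaction error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), for trial noise σ and the four counts, so I should shed nearly 30% of it.

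I could attack σ instead, because our filter lets drift through. Heavier filtering might distort the components, though, so I prefer keeping more trials.

I will test stable against volatile mismatch over central electrodes, around and just before 200 ms. Then I will rerun with five and put the effect sizes and confidence intervals side by side. If only the precision worsens, that points to low power and is no reason to abandon the task. I also need to match preceding run lengths across periods, in case simple repetition produces the difference.

My recommendation should admit that two is not a proven optimum. Its support comes from one paradigm in young men, which makes my own comparison worth including.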